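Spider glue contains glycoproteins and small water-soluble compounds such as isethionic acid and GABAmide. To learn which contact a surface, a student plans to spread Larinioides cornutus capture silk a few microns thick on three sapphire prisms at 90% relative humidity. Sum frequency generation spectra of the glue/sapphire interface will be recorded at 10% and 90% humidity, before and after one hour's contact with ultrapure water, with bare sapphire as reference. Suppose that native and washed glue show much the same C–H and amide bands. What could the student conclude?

The surface specificity of SFG is most secure for materials such as simple liquids and amorphous polymer films, whose bulk has no net polar order and so gives almost no signal. Capture silk is more complicated, because it contains aligned axial fibres as well as glue. Could those fibres give a bulk signal that survives washing? They would have to dominate the spectrum, which seems unlikely. They are largely amorphous and coated in glue, and at 90% humidity it is the disordered, flowing glue that spreads over the sapphire. The unchanged bands are therefore reasonably assigned to the contact.

The washing comparison also assumes that the small compounds leave while the protein stays. This matters because GABAmide has both C–H and amide groups, so the bands alone do not identify protein. However, these compounds are very soluble and should diffuse out of a few microns of swollen glue in seconds to minutes. An hour in excess water, which is then removed, is ample, while the glycoprotein network largely remains. A tightly adsorbed residue is possible, but it would have to survive almost intact and outshine an adhesive protein to explain matching spectra. That is the less likely reading.

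Finally, SFG favours ordered groups, so disordered small molecules could be present without contributing much. Isethionate's most distinctive sulfonate bands also lie below sapphire's useful infrared range. This is a real limit on any claim that the small compounds are absent.

The student could conclude that the ordered material contacting sapphire is mainly the wash-resistant protein fraction, most plausibly the glycoproteins, in native as well as washed glue. The soluble compounds contribute little to those bands at either humidity. That would not show that they are wholly excluded from the interface or unimportant for adhesion, since they can still control the hydration and softness of the glue above it.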